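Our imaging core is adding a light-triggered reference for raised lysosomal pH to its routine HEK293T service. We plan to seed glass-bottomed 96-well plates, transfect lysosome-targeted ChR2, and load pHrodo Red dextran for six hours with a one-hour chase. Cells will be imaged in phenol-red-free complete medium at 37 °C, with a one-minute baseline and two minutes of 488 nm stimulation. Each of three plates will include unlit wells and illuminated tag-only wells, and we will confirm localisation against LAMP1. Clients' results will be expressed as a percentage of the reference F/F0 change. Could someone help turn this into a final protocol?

ChR2 conducts protons, but it also passes other cations, and it will sit beside an active proton pump. Do we know that the combined result is a higher pH? The channel's properties cannot settle that. Experimental evidence in HEK293T cells, though still sparse, indicates that illumination makes lysosomes more acidic, with alkalinisation appearing only once bafilomycin blocks the V-ATPase. Your reference would therefore risk reporting the opposite of what clients want, however reproducible it looked. A pilot well would reveal this as pHrodo brightening under blue light.

Build the service around the chloride pump NpHR3.0, targeted to lysosomes, which tends to raise their pH without inhibitors. Coexpress lysosomal pHluorin in place of loading dextran, image with dim 488 nm light, and stimulate at 594 nm after your baseline. Expect brightening over one to three minutes. Retain the three plates, control wells and LAMP1 staining, and use the lowest power that gives a clear rise while tag-only wells remain flat. Report clients' pHluorin changes against that same-plate response.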